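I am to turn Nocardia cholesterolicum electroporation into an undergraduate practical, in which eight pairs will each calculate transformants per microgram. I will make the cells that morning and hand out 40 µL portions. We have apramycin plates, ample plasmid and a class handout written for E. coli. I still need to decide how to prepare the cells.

Everyone will draw from one suspension, and the exercise assumes that it is uniform and responsive. Preparation habits from another organism can spoil both properties if they make cells stick together. Portions then differ, and enclosed cells probably miss the DNA or get an uneven shock.

Following the handout would mean ice throughout. Most pairs might have nothing to count, and would blame their own technique.

Cold washing can leave this species clumped and barely transformable, whereas room-temperature washing disperses it better and gives many more colonies. The evidence is limited to one strain, so I'll rehearse once. I'll harvest without pre-chilling, wash three times in water and once in 10% glycerol, all at room temperature, and check for clumps after each spin. The ice bucket comes out only for the finished suspension, just before the class pulses it.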